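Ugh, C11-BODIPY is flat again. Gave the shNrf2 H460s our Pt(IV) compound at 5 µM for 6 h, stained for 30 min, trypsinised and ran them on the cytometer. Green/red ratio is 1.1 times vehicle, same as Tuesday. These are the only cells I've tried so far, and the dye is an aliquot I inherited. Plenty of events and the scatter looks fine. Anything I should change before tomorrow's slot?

Add a positive control tomorrow, because you can't yet tell whether the assay works. Treat with 100 µM cumene hydroperoxide for 2 hours, and stain with both your aliquot and fresh or borrowed dye if you can. RSL3 alone is a poor check here, since H460s are quite resistant to ferroptosis.

I'd consider these causes, in order.

1. The inherited dye may have oxidised. Vehicle cells would already be bright green, with little increase after cumene. If only the fresh dye responds, bin the old aliquot. If neither does, check the staining and settings: use 2 µM for 30 minutes at 37 °C, include unstained cells, and read red off the 561 nm laser if available to limit green spillover. Harvest quickly, keep the samples dark and run them within an hour.
2. Six hours at 5 µM may be too little, as Pt(IV) needs uptake and reduction first. This becomes my best bet if cumene works. Dose today at 5 and 15 µM for an overnight to 24 hour point, and repeat 6 hours alongside. Collect the floating cells too, since they may be your responders, and exclude dead ones with DAPI.
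3. The cells may still be well protected. H460s are KEAP1 mutant, so a partial knockdown can leave plenty of Nrf2. Check NQO1 or SLC7A11 against the control shRNA line, and borrow HT-1080s for a later run. They should respond clearly to 1 µM RSL3 within about 2 hours.
4. Nrf2 knockdown may slow your compound's activation by limiting the thiols that reduce Pt(IV). This may not hold for every compound, so check by giving both shRNA lines yours and, separately, cisplatin (or your Pt(II) parent), which needs no reduction. If only yours fails, and only in the knockdown, compare uptake (total platinum by ICP-MS) and release (DNA-bound over total platinum) before crediting Nrf2 as its target. Lower release with similar uptake indicates impaired activation. Glutathione levels can't settle this, since protein cysteines can also reduce Pt(IV).

If you have spare wells, pair the top dose with 1 µM ferrostatin-1, since reversal would confirm that any shift is lipid peroxidation. Look at the green and red medians separately as well as the ratio.

If the controls work and your compound stays flat in both lines at doses that kill, test whether ferrostatin-1 rescues viability. If it doesn't, ferroptosis is unlikely, and I'd look for conventional platinum damage with γH2AX and annexin V.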